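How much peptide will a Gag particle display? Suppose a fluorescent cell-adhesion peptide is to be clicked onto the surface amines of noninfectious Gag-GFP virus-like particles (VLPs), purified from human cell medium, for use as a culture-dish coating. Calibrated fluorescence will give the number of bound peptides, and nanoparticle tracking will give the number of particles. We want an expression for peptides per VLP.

The cells release V VLPs and E extracellular vesicles, which purify together. With mean loads v and e, the bound total is

D = Vv + Ee.

The usual quotient, D/(V + E), equals v only when both populations load equally. They need not: when Cy5 is clicked onto amines in HIV-1 Gag-GFP preparations from HEK293 cells, the vesicle minority takes most of it and few VLPs are detectably labelled. For a peptide, the split is unknown until measured.

One equation cannot fix two unknowns, so estimate e separately. Take V as the green count and E as the total minus V. React vesicles from mock-transfected cells identically, at the mixture's vesicle concentration. Wash, recount and subtract linker-free controls to obtain their load, m.

Rearranging gives

D/E = e + (V/E)v.

Thus D/E close to m means the signal requires no contribution from VLPs. Since m only stands in for e, positive evidence must come from super-resolution images of GFP and peptide, with peaks over 200 nm apart scored separately.

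Report D/(V + E) as the all-particle mean, and describe as peptide-bearing only the fraction of VLPs seen in both colours.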